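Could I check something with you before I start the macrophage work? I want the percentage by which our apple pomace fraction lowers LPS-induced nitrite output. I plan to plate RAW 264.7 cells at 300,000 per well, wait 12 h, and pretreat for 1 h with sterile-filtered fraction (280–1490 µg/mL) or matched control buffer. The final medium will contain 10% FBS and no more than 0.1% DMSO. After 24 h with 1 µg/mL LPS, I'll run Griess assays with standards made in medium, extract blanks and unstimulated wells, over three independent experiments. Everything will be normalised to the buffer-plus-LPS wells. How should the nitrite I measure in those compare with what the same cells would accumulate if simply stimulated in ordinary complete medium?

It should be essentially the same. Your buffer-plus-LPS wells should give the normal full response, within ordinary well-to-well variation.

Those cells have 10% FBS, a strong dose of LPS and 24 h to induce iNOS and accumulate nitrite, just as they would in ordinary complete medium. The only differences are a little buffer and a trace of DMSO, added an hour early.

Could the DMSO cost you enough cells to lower the nitrite? It would have to be toxic at 0.1% or less over about a day, and RAW 264.7 cells tolerate that well. Loss of viability generally becomes a concern at roughly ten times that concentration or more. With the vehicle matched, any slight effect would also be shared by the treated and control wells, so it wouldn't appear as inhibition by your fraction.

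As a rough guide, I'd expect a few tens of micromolar nitrite in either medium, depending on the volume per well and the passage, against a few micromolar or less without LPS. The absolute values will move between your three experiments, so normalise within each one.

You can take buffer plus LPS as 100%. Subtract the appropriate blanks, convert to nitrite with your standards in medium, and calculate the percentage reduction in induced output as 100 × [1 − (treated − unstimulated)/(buffer plus LPS − unstimulated)].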